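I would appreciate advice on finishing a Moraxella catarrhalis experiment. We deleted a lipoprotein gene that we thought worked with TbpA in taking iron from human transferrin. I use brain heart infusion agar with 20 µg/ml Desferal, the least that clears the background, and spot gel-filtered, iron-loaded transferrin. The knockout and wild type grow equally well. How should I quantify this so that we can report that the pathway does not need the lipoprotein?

Add a tbpA deletion before quantifying anything. At 20 µg/ml, even cells missing that essential receptor can grow like wild type, so your result cannot yet exclude an equally important role. They probably capture iron released from transferrin, and gel filtration does not stop their growth.

1. Pour plates spanning 10–50 µg/ml Desferal. Spread 100 µl of each log-phase culture at OD600 0.05, without prior starvation.
2. Spot 5 µl of 50 mg/ml iron-loaded human transferrin, with buffer and non-host transferrin controls.
3. Keep only concentrations at which the tbpA mutant fails while wild type grows strongly. Expect roughly 30–50 µg/ml, although that guidance rests on one strain background.
4. Assay your knockout at both extremes, always including the tbpA mutant. Do likewise on lactoferrin, calibrated separately with an lbpA mutant.
5. Resuspend each patch in 1 ml of buffered saline and read OD600 for five or six replicates.

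Do not rely on 50 µg/ml alone, where losing an accessory transporter such as CopB also stops growth. A defect confined to high concentrations, or shared by both proteins, suggests an indirect contribution. Follow it up with double mutants and complementation.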